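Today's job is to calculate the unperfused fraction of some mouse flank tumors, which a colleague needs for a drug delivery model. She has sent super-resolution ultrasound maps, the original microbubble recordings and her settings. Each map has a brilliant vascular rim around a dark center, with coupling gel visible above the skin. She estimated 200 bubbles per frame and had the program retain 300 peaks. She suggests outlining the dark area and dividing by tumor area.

Before outlining anything, I need to know whether the center is really empty. Retaining 300 peaks sounds generous, but rim echoes and clutter could fill that quota and exclude every dim central bubble. I would then give her model an inflated unperfused fraction.

I'll see whether frames reach 300 and, if so, repeat the reconstruction with only the quota removed. Connected central vessels rising above the background in the gel would expose an artifact. The evidence behind this is slight and comes from the eye, so I need that direct check. I also need to verify that the gel represents noise at tumor depth.

The unrestricted map could mislead me the other way, since false detections resemble perfusion. For the actual fraction, I'll register the frames, remove tissue by singular value decomposition, subtract the avascular region's intensity standard deviation everywhere, and separate opposing flow directions. Then I'll localize without the quota and require tracks of 10 consecutive frames or more. Once the background is nearly clear, I'll measure, labeling remaining gaps as not reconstructed until I have considered slow flow and sensitivity.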